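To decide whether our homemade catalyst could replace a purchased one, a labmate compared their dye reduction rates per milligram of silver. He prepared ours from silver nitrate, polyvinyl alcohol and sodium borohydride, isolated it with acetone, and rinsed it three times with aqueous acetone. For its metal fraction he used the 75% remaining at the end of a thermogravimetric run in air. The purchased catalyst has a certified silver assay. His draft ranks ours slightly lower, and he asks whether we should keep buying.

The ranking depends on a silver mass that has not yet been established. His reduction also produces sodium borate, which has little solubility in acetone-rich liquid and can follow the catalyst through any number of such rinses. It gives up water on heating but does not burn off. Thus 75% is a ceiling on silver, however steady the final weight, and his calculated activity is a floor.

The deciding measurement is an elemental assay. He should weigh some of the same powder, dissolve it in nitric acid, and determine silver by plasma emission spectroscopy. Calling the measured mass fraction f, the corrected activity is his present value multiplied by 0.75 / f. A hypothetical f of 0.625 would raise it by 20%, which could reverse a close ranking. Evidence on typical contamination is sparse, so he cannot assume that factor.

Next, he should see whether f accounts for the whole residue. If so, his normalization stands. Otherwise, he should have boron and sodium measured.

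To identify the extra solid, he should run copper-source X-ray diffraction from roughly 5 to 90° 2θ, watching for borate lines before silver appears near 38°. He should then fit every crystalline phase by the Rietveld method. For a mixture with silver weight fraction S and tincalconite weight fraction T, the powder's silver fraction is approximately 0.75 × S / (S + 0.69T). Tincalconite is a hydrated sodium borate that retains 69% of its mass when dehydrated. This estimate is only a cross-check, since the fit misses polymer and noncrystalline borate, and absorption can understate silver.

Finally, if borate turns up, he should clean the catalyst by centrifuging in water only, reassay it, and repeat the rate measurement. Each powder charge should equal the desired silver mass divided by the new fraction. We can make the purchasing decision then.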